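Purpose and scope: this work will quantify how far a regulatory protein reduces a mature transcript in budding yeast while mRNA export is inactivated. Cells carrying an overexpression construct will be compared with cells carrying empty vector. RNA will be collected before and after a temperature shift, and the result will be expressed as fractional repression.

**Design.** An export block alone can let the nuclear exosome deplete the transcript in the control, concealing repression. Unless the target stays abundant in mex67-5, the main comparison will use mex67-5 rrp6Δ. Wild type and both single mutants will serve as controls.

**Sampling.** Selective early-log cultures at 25°C will be sampled, then split between 25°C and 37°C. A preliminary empty-vector series at 15, 30, 60 and 120 minutes will identify the earliest harvest with pre-existing mRNA largely gone and ample spliced transcript remaining. Extended incubation risks losing that signal again.

**Calculation.** Each RNA form will be measured separately against SCR1, within the assay's quantitative range. With S denoting normalised spliced RNA, repression is 1 − S(construct)/S(empty vector) for one strain, temperature and time. It will be compared with pre-shift repression.

**Validation.** Because evidence is sparse and differs among laboratories, we will test whether RRP6 deletion raises the blocked control and whether the unmodified regulator lowers it. In situ hybridisation must confirm retention. No negative conclusion will be drawn from a barely detectable control.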